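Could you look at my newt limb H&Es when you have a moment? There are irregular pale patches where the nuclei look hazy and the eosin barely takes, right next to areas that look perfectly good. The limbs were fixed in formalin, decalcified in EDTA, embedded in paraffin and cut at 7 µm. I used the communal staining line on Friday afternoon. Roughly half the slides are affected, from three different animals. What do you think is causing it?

This sounds most like incomplete dewaxing. Residual wax keeps the stains out, leaving hazy, pale patches beside normal tissue, and communal xylene may well be exhausted by Friday afternoon. Water trapped under poorly dried sections can contribute by keeping the xylene from the wax.

You can test this and probably rescue the slides at the same time. Soak the coverslip off an affected one in xylene, give it three 5 minute changes of fresh xylene, and rehydrate through fresh alcohols. Destain in 1% acid alcohol, wash well and restain. If the patches disappear, do the rest.

For new slides, drain them upright, dry overnight at 37°C and bake for 30 minutes at 60°C before dewaxing in fresh reagents. Check that the baths cover the sections. They should wet evenly on reaching water, so take any with greasy or white patches back through alcohol to xylene.

If the patches persist in the same place on neighbouring sections, suspect uneven fixation or processing. Soft, sunken areas in the block suggest poor infiltration, which reprocessing can help. Poor fixation can't be undone, so slit the skin on future limbs and fix for 24 to 48 hours. EDTA is an unlikely culprit, although carryover can weaken staining generally, so wash it out thoroughly.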